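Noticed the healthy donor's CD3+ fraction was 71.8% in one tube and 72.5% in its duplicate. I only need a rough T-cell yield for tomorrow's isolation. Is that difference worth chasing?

No, a gap of 0.7 percentage points is ordinary variation between duplicates. With 10,000 events per tube, counting statistics alone commonly give a difference that size. Call it 72% and go ahead.

For tomorrow's estimate, multiply your viable cell count by 0.72, then by the recovery you expect:

- Allowing for 50 to 70% recovery from magnetic isolation, 10 million starting cells would give about 3.5 to 5 million T cells.
- Working backwards, start with about three times as many cells as the number of T cells you need.

If the 72% came from a lymphocyte gate, use CD3+ cells as a percentage of all live cells instead, since your total count will include monocytes.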